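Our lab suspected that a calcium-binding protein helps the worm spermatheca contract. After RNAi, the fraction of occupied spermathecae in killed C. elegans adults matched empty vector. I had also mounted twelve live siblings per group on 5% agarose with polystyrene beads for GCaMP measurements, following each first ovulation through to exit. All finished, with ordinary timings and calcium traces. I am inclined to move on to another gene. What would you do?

Move on, and record this knockdown as having no detectable transit defect. A normal count can mislead when it comes solely from animals that were crawling until death, because movement may help deliver embryos that the spermatheca could not expel alone. Your GCaMP animals were held still by the beads and stiff agarose, and their embryos exited normally anyway. That concern therefore does not apply.

To finish, save the occupancy counts together with the number of completed transits in each group. Add the entry, dwell, and exit times and the calcium traces beside those of the controls. There is no need to repeat the recordings in DIC, since you could already follow each embryo out.

Note the detection limit as well. The chance of seeing no failures in n animals is (1 − p)^n, where p is the true failure rate, so twelve animals would miss a 30% defect only about 1% of the time. Word the conclusion in terms of this knockdown, because RNAi may have left some functional protein.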